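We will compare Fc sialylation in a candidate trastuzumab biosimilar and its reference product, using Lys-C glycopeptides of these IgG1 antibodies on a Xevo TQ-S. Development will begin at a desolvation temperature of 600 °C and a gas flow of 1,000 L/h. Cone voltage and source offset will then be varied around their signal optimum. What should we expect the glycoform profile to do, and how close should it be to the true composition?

We expect the profile to remain nearly constant while understating sialylated forms and overstating smaller ones. Hot, fast desolvation gas promotes in-source fragmentation of this glycopeptide, and tuning cone and offset for signal does not significantly change it. Constancy will therefore not count as evidence of accuracy.

The acceptance measure will be F = D/(D + P). Here P is the area of a sialylated parent, and D is the area, at that same retention time, of the form with one sialic acid removed. The native smaller form will be chromatographically resolved, and other small glycoforms will be checked for peaks under the parent.

F should fall as temperature and gas flow are reduced, with a lesser contribution from capillary voltage. We will optimize the three jointly while recording parent signal. With 0.02% TFA at 0.15 mL/min, the 4+ ion fragments negligibly at 350–450 °C, 400 L/h and 3 kV, and detection at m/z 138 loses no sensitivity. Both products will be measured under those conditions.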